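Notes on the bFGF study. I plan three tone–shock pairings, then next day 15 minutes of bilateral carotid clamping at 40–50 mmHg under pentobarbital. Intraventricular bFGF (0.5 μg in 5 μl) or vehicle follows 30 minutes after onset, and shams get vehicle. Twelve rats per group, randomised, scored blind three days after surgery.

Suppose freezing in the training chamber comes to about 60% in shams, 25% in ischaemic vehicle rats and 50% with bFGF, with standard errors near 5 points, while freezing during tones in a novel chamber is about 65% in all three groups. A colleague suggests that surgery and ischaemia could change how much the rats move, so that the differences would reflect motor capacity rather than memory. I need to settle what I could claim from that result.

Could altered movement explain this? Hyperactivity or difficulty holding still should also reduce freezing to the tone, yet all groups reach about 65%, comfortably below ceiling. Sluggishness caused by bFGF should likewise raise tone freezing, and it doesn't. The ischaemic rats can therefore freeze normally, and motor capacity is a poor explanation for a loss confined to the training chamber. Training preceded surgery, so initial learning should also be comparable. The 25-point benefit is roughly 3.5 standard errors of the difference, while the remaining 10-point gap from shams is unresolved. I could claim that ischaemia impairs retention or retrieval of contextual fear memory, spares tone memory, and that bFGF substantially reduces this impairment.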